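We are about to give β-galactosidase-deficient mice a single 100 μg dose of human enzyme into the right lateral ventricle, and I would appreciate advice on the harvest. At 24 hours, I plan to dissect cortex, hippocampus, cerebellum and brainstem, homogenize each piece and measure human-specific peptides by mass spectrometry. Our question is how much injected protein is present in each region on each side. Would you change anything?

Keep your 24-hour harvest. A wait of 48 hours or more matters when the goal is activity staining inside neurons, which lags behind the spread of enzyme through the brain. You are measuring total protein per region, so enzyme counts wherever it sits in the tissue, and it spreads widely within a day.

Dissect consistently, keep left and right samples separate, normalize to tissue weight and include untreated deficient mice for background. Then report the values as regional enzyme content one day after dosing, which answers the question you asked.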